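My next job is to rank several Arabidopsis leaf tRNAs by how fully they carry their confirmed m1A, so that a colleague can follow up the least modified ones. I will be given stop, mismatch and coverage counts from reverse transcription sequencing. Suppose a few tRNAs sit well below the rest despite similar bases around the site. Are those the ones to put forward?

Equal amounts of m1A can produce very unequal signals. That is so for two similar-looking sites in yeast 25S rRNA copied with SuperScript III. How far it extends to plant tRNAs is uncertain, so my low scorers might be either sparsely methylated or poorly detected.

I'll compute the share of reads reaching each site that terminate or carry a mismatch, and provisionally regard it as a floor on methylation. I'll hand over a list ordered by signal, and ask for an independent measurement at each candidate site before we call any tRNA undermodified.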